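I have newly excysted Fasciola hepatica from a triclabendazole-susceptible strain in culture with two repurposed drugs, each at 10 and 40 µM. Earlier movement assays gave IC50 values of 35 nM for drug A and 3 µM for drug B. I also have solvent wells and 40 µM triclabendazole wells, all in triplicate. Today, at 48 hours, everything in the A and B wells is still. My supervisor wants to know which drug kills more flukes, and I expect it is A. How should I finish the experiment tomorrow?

Keep the flukes after tomorrow's reading and stain them, because nothing so far shows which drug kills more. A potent inhibitor can hold juveniles motionless but alive for days at about a thousand times its IC50, while a much weaker one may kill. Support for this comes from limited testing, so let your own wells decide.

First, measure movement at 72 hours against the solvent wells read at that time. Immediately wash each well three times with phosphate-buffered saline at 37°C. Add fluorescein diacetate to 0.5 µg/mL and propidium iodide to 4 µg/mL, incubate in darkness for 20 minutes at 37°C, and photograph both channels.

Check that your solvent flukes are green and your triclabendazole flukes red. Then count green-only animals as viable, red-only animals as dead, and the rest as ambiguous. Work out 100 × viable / examined per well, and compare A with B at each dose using the staining counts.

Give your supervisor separate motility and viability columns. Still, green flukes are "immobilised but viable". Whether they can recover requires a separate washout experiment.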